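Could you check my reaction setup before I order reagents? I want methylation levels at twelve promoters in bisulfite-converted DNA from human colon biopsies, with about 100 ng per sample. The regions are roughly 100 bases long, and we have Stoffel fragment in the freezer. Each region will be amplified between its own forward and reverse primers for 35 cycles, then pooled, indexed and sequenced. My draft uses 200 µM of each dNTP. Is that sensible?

Yes, keep 200 µM of each dNTP.

Much lower concentrations deserve attention when Stoffel fragment and Ampligase fill and close inversion probes on converted DNA. In that reaction, correct circles compete with empty and chimeric ones, and more dNTP can mean fewer inserts. The starting point there is 5–50 nM for 16 hours near 50 °C, although results differ between labs and anyone using it should titrate first.

Your regions are amplified between primer pairs, so there is no probe to close. PCR also consumes far more nucleotide than a single gap fill, and nanomolar amounts would starve it.

1. Design primers against the converted sequence, avoiding CpGs in the binding sites where possible.
2. Use the buffer and magnesium concentration recommended for the enzyme.
3. Run an annealing gradient for each pair, with a no-template control, and look for a single band of the expected size.
4. Include known mixtures of methylated and unmethylated DNA to check for amplification bias.
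5. Pool the products in similar molar amounts, index and sequence.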